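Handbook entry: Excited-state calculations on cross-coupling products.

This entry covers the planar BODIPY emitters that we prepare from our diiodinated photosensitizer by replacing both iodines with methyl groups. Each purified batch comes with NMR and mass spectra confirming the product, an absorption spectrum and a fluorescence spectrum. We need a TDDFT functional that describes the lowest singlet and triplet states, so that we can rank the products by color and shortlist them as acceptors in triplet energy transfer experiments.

Most people would first compare a few functionals on the bright singlet and the nearby triplets, and for these compounds that is the right approach.

It becomes inadequate when spin crossing is simulated in a dye with iodine on its π system. There, high-lying iodine lone-pair states provide the strong spin–orbit coupling, and functionals with little exact exchange put them much too low. Our products have had both iodines replaced. They have no iodine lone pairs or C–I antibonding orbitals, so the benchmark needs no extension to such states.

1. Optimize each ground state and calculate its frequencies. This confirms that the excitation energies will refer to a true minimum.

2. Calculate the lowest three or so singlets and triplets with several functionals, such as B3LYP, PBE0 and M06-2X. Use one triple-zeta basis and one solvent treatment, so that differences reflect the functional. The Tamm–Dancoff approximation helps to avoid artificially low triplets.

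3. Obtain the same states with ADC(2) for a representative product under matching conditions. The spectra in hand say nothing direct about triplet energies, so these need a calculated reference.

4. Inspect the orbitals before comparing energies, because root numbers can change between methods. Confirm that the bright singlet and lowest triplet are the expected ππ* excitations.

5. Choose the functional that best reproduces the low-state ordering, the reference triplet energies and the measured color trend. These are the quantities on which the shortlist depends. TDDFT commonly puts the BODIPY bright state a few tenths of an eV too high, and a steady offset does little harm to a ranking.

6. Relax S1 and T1 for the promising products, since emission and energy transfer involve relaxed states.

7. Record the settings and remaining errors with the shortlist. Treat products separated by less than the scatter in those errors as tied, and let the experiment decide between them.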